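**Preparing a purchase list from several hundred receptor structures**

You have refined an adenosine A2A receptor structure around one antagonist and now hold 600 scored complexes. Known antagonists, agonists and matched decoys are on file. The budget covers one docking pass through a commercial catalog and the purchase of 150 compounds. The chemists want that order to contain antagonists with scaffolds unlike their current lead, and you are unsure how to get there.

**Cause of the difficulty.** The order depends on which pocket ranks the catalog. Refinement favors the chemotype it was run with and can shut out the scaffolds you want. Keeping only crystal-like poses offers no protection, because the ligand is removed for screening. A reversed pose, or one lacking a hallmark contact, can leave the most useful cavity, while a near-native model can fall behind the crystal.

**Remedy.**

1. Normalize the docking and protein-quality scores, add them with equal weights, and retain roughly 25 complexes. Switch off all RMSD and required-contact filters.
2. Build interaction fingerprints for these and the crystal. Give each pocket residue bits for hydrophobic, aromatic, ionic, and strong and weak hydrogen-bond contacts, separating charge signs and donor from acceptor.
3. Cluster hierarchically on Jaccard distance, 1 − (shared bits/bits set in either). Cut at 0.6, then adjust from the dendrogram to get a handful of groups.
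4. Advance the best scorer from **every group, including singletons and reversed poses**. If time allows, advance all members of small groups.
5. Set some antagonists aside. Dock the rest, the decoys and the agonists into each candidate and the crystal, retaining the best of three runs.
6. Plot true-positive rate against the square root of false-positive rate and convert the area A to 100 × (A − 1/3)/(2/3). Zero means random. Do this for antagonists against decoys, then against agonists.
7. At 1%, 5% and 10%, divide the fraction of each family recovered by the fraction of the library selected. Prefer a pocket that retrieves families beyond your lead, and check whether just one supplies its advantage.

**Before ordering.** This approach has had limited testing, and unusual poses are not necessarily better. Verify the choice on the reserved antagonists, then rank the catalog with the winner, even if that is the crystal.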